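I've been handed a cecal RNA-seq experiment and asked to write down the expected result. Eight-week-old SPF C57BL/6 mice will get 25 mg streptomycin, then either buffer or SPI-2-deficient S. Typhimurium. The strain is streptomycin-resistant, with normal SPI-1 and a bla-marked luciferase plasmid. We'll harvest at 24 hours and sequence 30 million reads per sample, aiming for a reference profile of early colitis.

My first thought is that SPI-1 drives early inflammation, so chemokine and antimicrobial transcripts should soar. But that jumps from an organism being present and equipped to the host actually reacting. Between the two lies a resident community that we will have just reshaped, and different remnants can support the same load with very different consequences.

With streptomycin and an SPI-2 mutant, I should actually expect plenty of bacteria and, quite possibly, very little colitis. Day-one fecal lipocalin-2 is often below the 200 ng/g threshold, and even by day four inflammation tends to be modest. Our reference could end up describing nearly quiet tissue, and we'd wrongly list inflammatory genes as late responders.

Ampicillin pretreatment is more reliable, with about a hundredfold more lipocalin-2 at one day. That is an empirical finding from a few colonies, with no known trigger, so I'll pilot it using this exact luciferase strain. Once I've confirmed its ampicillin resistance, both infected and mock groups will get one gavage of 20 mg ampicillin sodium salt in 50 µL sterile water, 24 hours before inoculation. I'll predict a strong inflammatory profile under that regimen, and commit to sequencing once the pilot shows lipocalin-2 rising well above threshold, with colitis in the sections.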